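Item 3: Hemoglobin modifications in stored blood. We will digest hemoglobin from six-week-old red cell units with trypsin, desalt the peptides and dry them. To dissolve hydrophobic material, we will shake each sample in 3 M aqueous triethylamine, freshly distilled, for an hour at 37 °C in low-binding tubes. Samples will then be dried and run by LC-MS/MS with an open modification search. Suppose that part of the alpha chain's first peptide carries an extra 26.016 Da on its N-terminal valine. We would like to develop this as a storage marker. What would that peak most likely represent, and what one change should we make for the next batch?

An extra 26.016 Da fits C2H2, which is what acetaldehyde leaves when it condenses with an amine and loses water. On an N-terminal valine, the Schiff base can close to an imidazolidinone stable enough to survive LC-MS. A substitution such as alanine to proline gives the same mass, but fragments placing the shift on valine would exclude that. So the chemistry is fairly clear, and our real problem is when the acetaldehyde arrived.

It could have been in the bag, from donor drinking or oxidation during storage. The alpha chain's N-terminus is exposed in intact hemoglobin, so the site is plausible. But that amine is just as available after digestion, and with only six-week-old units we have nothing linking the adduct to time in storage.

Then there is our dissolving step. Triethylamine oxidizes in air, losing an ethyl group as acetaldehyde. We would be shaking peptides with a molar concentration of it, warm, for an hour, at a pH that leaves their N-termini unprotonated. Even a few parts per million of conversion would give micromolar aldehyde, comparable to the peptides, and drying would favor condensation. Fresh distillation removes accumulated impurities but cannot stop more forming during incubation. Low-binding tubes have no bearing on this reaction, and traces from other solvents are a weaker candidate beside so much precursor.

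The same shift on N-termini created by trypsin would expose a preparation artifact, since those amines did not exist in the bag. Shortening the incubation or redistilling would leave the source in place, however, and hemoglobin's tryptic peptides mostly dissolve without such a strong base.

The peak most likely represents an acetaldehyde adduct formed during the triethylamine treatment, so we should not develop it as a storage marker on this evidence. We can be confident of the composition and fairly confident of the source, though it is unproven. For the next batch, we should replace the triethylamine step with dissolution in aqueous acetonitrile containing 0.1% formic acid.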